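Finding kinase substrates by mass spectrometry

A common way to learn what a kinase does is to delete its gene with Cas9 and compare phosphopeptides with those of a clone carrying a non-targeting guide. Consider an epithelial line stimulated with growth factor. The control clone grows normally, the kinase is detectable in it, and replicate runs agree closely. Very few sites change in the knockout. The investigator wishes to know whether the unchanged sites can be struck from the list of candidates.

That decision depends chiefly on how much kinase the control contains relative to the parental line. A selected clone may retain enough to give a band and sustain growth, yet too little to phosphorylate its poorer substrates. Those sites are then near baseline in both samples, and only the most sensitive sites differ. Further replicates merely measure the same narrow contrast more precisely. Proceed as follows.

1. Measure the dose. Stimulate parental cells, several control clones and the knockout in one session. Quantify the kinase on a single blot against twofold dilutions of parental lysate, with markers for loading and stimulation.

2. Select controls with close to parental abundance, and include parental cells in the mass spectrometry. A weakly expressing clone can reveal sensitive sites but cannot eliminate candidates.

3. Correct for substrate abundance. Divide each phosphopeptide signal by that of its protein or, where calibrated measurements allow, calculate phosphorylated/(phosphorylated + unphosphorylated).

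4. Confirm several established substrates with an independent assay, such as phosphospecific blotting. A single responsive site may be one that needs only a trace of kinase.

5. Re-express the kinase in the knockout at graded levels that reach the parental amount. If parental cells differ from both clones, recovery with increasing dose points to dosage as the cause. Also deplete the kinase acutely in parental cells, because clones can adapt during weeks of selection.

6. Limit the claim to the dose examined. With a low or unmeasured control, report that the clones did not differ detectably and that phosphorylation at normal kinase levels remains possible. When the control matches the parent, known substrates respond and acute depletion agrees, an unchanged site probably depends little on the kinase under these conditions.

Reduced expression in control clones is sparsely documented, and its cause and frequency are unknown. Treat it, like compensation by related kinases, as an explanation to be tested.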